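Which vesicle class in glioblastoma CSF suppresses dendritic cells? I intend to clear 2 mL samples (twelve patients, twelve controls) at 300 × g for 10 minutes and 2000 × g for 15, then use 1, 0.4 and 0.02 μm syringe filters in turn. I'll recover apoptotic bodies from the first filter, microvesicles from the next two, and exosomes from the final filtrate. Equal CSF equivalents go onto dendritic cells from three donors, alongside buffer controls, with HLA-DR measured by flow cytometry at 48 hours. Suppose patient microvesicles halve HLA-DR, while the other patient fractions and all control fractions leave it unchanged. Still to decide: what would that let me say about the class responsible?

A filter retains particles larger than its pores, regardless of how they formed. Exosomes are roughly 30–150 nm across, microvesicles roughly 100–1000 nm, and apoptotic bodies mostly 1–5 μm. My last filter has 20 nm pores, so it will retain essentially all the exosomes that reach it, together with the smaller microvesicles. Pooling material from the 0.4 and 0.02 μm filters therefore puts both classes in the "microvesicle" fraction. The final filtrate will contain mainly soluble protein and hardly any vesicles.

The first fraction is also misleading, because the 2000 × g spin pellets most apoptotic bodies before they reach the 1 μm filter.

I could therefore say that patient CSF contains material, retained between nominal 1 μm and 20 nm cut-offs, that halves dendritic cell HLA-DR. I could not assign it to microvesicles. Exosomes could account for the whole effect, and the two inactive fractions would exclude neither exosomes nor apoptotic bodies, since each largely lacks the class it is named after.

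Before using the samples, I'll change the separation. I'll keep the 2000 × g pellet, collect large vesicles at about 10,000 × g, and isolate small vesicles from that supernatant by size-exclusion chromatography. I'll check each fraction by particle sizing, electron microscopy and markers such as CD63 and syntenin. Because the classes overlap in size, I'll report activity as belonging to large or small vesicles.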